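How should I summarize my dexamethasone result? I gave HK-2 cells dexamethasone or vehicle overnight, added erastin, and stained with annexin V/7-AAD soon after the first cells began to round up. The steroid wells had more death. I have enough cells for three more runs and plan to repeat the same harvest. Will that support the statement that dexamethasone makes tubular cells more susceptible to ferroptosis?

Add later harvests, continuing until most erastin-treated controls are dead. At each time, divide viability with steroid plus erastin by viability with vehicle plus erastin. Below 1 means sensitization, and above 1 means protection. Repeating one harvest could miss a reversal, since extra death around 16 hours can become less death by 24. Dexamethasone depletes glutathione, but receptor-dependent ferritin induction and lower labile iron apparently outweigh that later. Measure all three early and late. The evidence comes from one cell line and the iron link is correlative, so check your own timing.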